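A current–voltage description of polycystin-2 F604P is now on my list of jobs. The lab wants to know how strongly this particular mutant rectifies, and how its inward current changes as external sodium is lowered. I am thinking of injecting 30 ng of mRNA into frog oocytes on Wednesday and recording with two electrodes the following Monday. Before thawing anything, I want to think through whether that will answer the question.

Oocyte currents from wild-type polycystin-2 take about a week to become measurable, so earlier recordings look empty and tempt people to substitute F604P. That can mislead them about the normal channel, for which I would use 90 ng and day 7.

My question, however, concerns conduction through the mutant itself, so no substitution is involved. Monday is day 5, when this constitutively open channel is ready to record, and 30 ng is the appropriate dose. I will inject on Wednesday as intended, with water-injected and dominant-negative controls to identify the current.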